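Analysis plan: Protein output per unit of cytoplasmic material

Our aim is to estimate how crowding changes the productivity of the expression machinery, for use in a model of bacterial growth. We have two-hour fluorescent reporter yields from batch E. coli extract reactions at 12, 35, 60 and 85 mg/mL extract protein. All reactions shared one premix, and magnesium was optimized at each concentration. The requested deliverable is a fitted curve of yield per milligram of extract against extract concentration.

Fitting will wait for an NTP titration. Denser extract needs more NTPs, so a shared premix can depress its yield severalfold, and the model would attribute that recoverable loss to crowding. At every extract concentration, we will test one, two and three times the standard NTP level, go higher if yield still rises, and readjust magnesium. We will fit each concentration's best yield and report the shared-premix curve alongside. One uniformly raised level would also bias the curve, because it inhibits dilute reactions. Published optima are thinly supported, so we will verify ours on separate days.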